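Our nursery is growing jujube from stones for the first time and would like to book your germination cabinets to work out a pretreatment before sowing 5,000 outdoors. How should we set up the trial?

I'd run the cabinet trial alongside the same treatments in your outdoor beds, and choose the winner on outdoor emergence. Closed dishes can flatter a treatment, particularly GA3 on whole stones, because rain and irrigation can wash away hormone that stays put in a dish. My bet is on cracked stones, with chilling if yours is Chinese jujube.

1. Confirm the species. Chinese jujube (Ziziphus jujuba) often benefits from 60 to 90 days in moist sand at about 4 °C, while Indian jujube (Z. mauritiana) doesn't need it.

2. Clean off the pulp and open 50 stones to count plump, white kernels. Some cultivars are mostly empty, and no pretreatment will fix that.

3. Compare whole stones, stones gently cracked in a vice, and extracted kernels, each soaked in either water or 500 ppm GA3. Allow 24 hours for stones and about six for kernels. For Chinese jujube, add chilled whole and cracked stones, started early so that everything is sown together.

4. Use four replicates of 25 per treatment in each location, in randomised positions. Six treatments take 1,200 stones on top of your 5,000, all from the same lot.

5. Book six weeks at 25 °C, or 30 °C for Indian jujube. Sow on moist sand in lidded boxes, and count germinated and rotten seeds twice weekly.

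6. Sow the outdoor set about 2 cm deep once the soil is around 20 °C, with your normal irrigation. Count healthy seedlings for eight to ten weeks, then open the leftovers to separate dormant from dead. If it's too cold outside, use bed soil in draining trays, watered overhead in a glasshouse.

Time the preparation as you go. Kernels usually germinate fastest, but extracting 5,000 is slow and they rot more easily, so they suit scarce seed. If seed is cheap, sowing extra whole stones may cost less per plant. Should nothing perform outdoors, sprout the seed indoors and move it into deep containers as soon as the roots appear.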